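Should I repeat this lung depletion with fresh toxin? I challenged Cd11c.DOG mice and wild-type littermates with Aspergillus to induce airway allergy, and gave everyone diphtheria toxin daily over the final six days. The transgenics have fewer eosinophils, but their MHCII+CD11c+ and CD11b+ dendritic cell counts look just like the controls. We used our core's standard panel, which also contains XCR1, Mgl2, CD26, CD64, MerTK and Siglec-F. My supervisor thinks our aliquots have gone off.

Regate first. Under these conditions, CD64+ inflammatory DCs can exceed control levels and completely offset conventional DC losses, leaving both of your totals flat.

Remove macrophages using combined markers, never CD64 alone. Count XCR1+ cDC1s, then separate the CD11b+ DCs into CD26-low CD64+ inflammatory cells and CD26-high cDC2s, and identify the Mgl2+ cDC2s. Calculate 1 − (mean transgenic count / mean littermate count) for each population.

If cDC1s and Mgl2+ cDC2s dropped while inflammatory DCs rose, your depletion worked. Suspect the aliquots if cDC1s and alveolar macrophages are also unchanged.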